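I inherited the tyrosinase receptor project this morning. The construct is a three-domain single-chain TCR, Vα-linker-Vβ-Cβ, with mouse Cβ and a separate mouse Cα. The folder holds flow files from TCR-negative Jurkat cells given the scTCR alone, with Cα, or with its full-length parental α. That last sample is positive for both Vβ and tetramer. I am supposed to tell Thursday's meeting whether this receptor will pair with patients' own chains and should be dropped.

My first impulse is to drop it, but what else could that α have done? It had no β available, and no Cα was contesting the scTCR. Nearly any α would give rescue there. Adding β might remove most of the signal, so I need competition before I give a verdict.

The tetramer result is ambiguous too. The scTCR could be using its own Vα and borrowing only Cα. I'll make a CDR3α point mutant and check that, with Cα, it keeps surface expression and loses tetramer binding. If parental α restores binding to that, I have real Vα replacement, the event that could generate new specificities.

Both versions need six tubes: alone, plus Cα, plus α, plus α and β, plus α and Cα, and plus all three. I'll use parental α and three unrelated α chains, since their strengths vary. They should have human constant regions, because murinized ones would favor our mouse Cβ. The full-length β must be nonparental and from a different Vβ family, or I could rebuild the original TCR or stain the competitor.

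I'll skip CD3 as a mispairing readout, since normal αβ pairs raise it. Vβ works only where I haven't supplied Cα. My score will be Vβ fluorescence with α and β divided by that with Cα, after subtracting scTCR alone from each. I want that low, little restored mutant binding, and strong unmutated tetramer binding with α and Cα together. The score is unvalidated and rests on little evidence, so I'll repeat transfections to learn the noise.

Then I'll move to donor T cells, comparing mutant plus parental α against mutant plus Cα, because a clean cell line can miss residual replacement. I'll stain them and test titrated peptide alongside tyrosinase-expressing targets, as saturating peptide would inflate the problem.

If replacement survives, I'll try a disulfide joining Vα to the linker's C-terminal end, though Cα borrowing may remain. On Thursday I'll say that our files establish neither failure nor safety.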